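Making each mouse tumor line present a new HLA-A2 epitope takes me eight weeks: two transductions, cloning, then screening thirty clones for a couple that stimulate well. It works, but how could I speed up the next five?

I'd switch to one transduction and skip cloning. Order all five as single-chain trimers (peptide, β2m and A2, or A2/Kb for mouse T cells) in a lentiviral vector with a linked selection marker. For A2/Kb, start with human β2m, native Y84 and the possibly dispensable peptide-stabilizing H74L, since versions combining mouse β2m with Y84A or a disulfide trap can fail to stimulate at all. Transduce in parallel at about 30% positive, select, and bulk sort on matched surface A2. Expect about three weeks from plasmid to tested pool.

If natural processing or antigen density matters, or a TCR dislikes the linker, bank one good A2-expressing parent per tumor line and add each antigen or minigene in a single step. For quick in vitro work, just pulse that parent with peptide.

Test each pool for T-cell recognition against an irrelevant-epitope control, freeze plenty early, and maintain selection. Clone only if expression drifts, since pools also spare you clonal quirks in tumor growth.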